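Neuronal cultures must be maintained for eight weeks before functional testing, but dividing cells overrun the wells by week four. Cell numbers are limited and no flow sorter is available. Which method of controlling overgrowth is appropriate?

A short, early antimitotic treatment is the best fit, because it needs no sorting and avoids the losses of replating. Give 1 to 2 µM cytarabine (AraC) for 48 hours once the neurons are postmitotic and attached, typically three to seven days after plating. Wash it out gently, and repeat only if dividing cells return. Waiting until week four leaves a dying sheet that can lift the neurons with it.

AraC can harm neurons too, so first compare 0, 0.5, 1 and 2 µM in a few small wells, and choose the lowest effective dose. Judge survival a week later, since toxicity can be delayed. If it is too harsh, use 10 µM FUdR with 10 µM uridine, which is often gentler. Remove serum, FGF2 and EGF where possible.

If the cultures are stem cell derived and the dividing cells form SOX2-positive rosettes, use 10 µM DAPT for about a week first, which turns progenitors into neurons instead of killing them. For flat, non-neural contaminants that keep returning, a single treatment with 1 µg/mL mitomycin C for an hour is an alternative. Magnetic sorting is the last resort, given the cell loss.

Aim to control glia without eliminating them, as astrocytes support synaptic function. Treat all experimental groups identically, and finish at least a week before testing.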